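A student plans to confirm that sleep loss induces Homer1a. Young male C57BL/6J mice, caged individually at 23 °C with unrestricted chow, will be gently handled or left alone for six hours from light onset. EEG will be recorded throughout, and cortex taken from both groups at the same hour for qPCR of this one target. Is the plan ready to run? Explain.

Model answer: Unnoticed naps are the usual objection, but the EEG will reveal them. A subtler issue is that the intervention can shift a second variable, which misleads whenever the outcome also responds to that variable.

Here it is energy balance. Mice kept awake can finish about 5% lighter despite available food, or can eat twice as much as controls. Because laboratories get mixed results, a study of hypothalamus or glucose handling should begin by checking intake and time-matched weight, with a fasted sleeping group or matched feeding to follow as needed.

This student, however, is measuring only cortical Homer1a. Under these conditions, fasting alone doesn't change it, and removing food doesn't alter its response to deprivation. An energy shortfall therefore wouldn't account for its induction. The plan is ready, and should go ahead with two groups, chow in both, and cortex collected at the same circadian time.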